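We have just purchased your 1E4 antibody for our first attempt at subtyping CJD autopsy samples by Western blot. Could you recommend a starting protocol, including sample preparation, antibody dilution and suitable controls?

I'd start with 1E4 at about 1 µg/ml, calculating the dilution from your vial's concentration, and titrate from 0.5 to 2 µg/ml. Run a parallel 3F4 blot, because 1E4 favours type 2 PrP and can under-represent type 1.

Work under your institution's approved prion containment and decontamination procedures, as samples remain infectious after digestion and boiling.

- Prepare a 10% homogenate of frozen, unfixed grey matter in 100 mM Tris, 100 mM NaCl, 10 mM EDTA, 0.5% NP-40 and 0.5% deoxycholate, pH 8. Omit protease inhibitors. Sample at least two cortical regions and cerebellum, since types can coexist.
- Digest with 100 µg/ml proteinase K for one hour at 37 °C. Stop with 3 mM PMSF, then heat in SDS sample buffer at 100 °C for ten minutes.
- Load 0.25 to 1 mg tissue equivalent on a 15% Tris-glycine or 12% Bis-Tris gel, and transfer to PVDF.
- Block for an hour in 5% milk in TBS with 0.1% Tween 20, and incubate with 1E4 overnight at 4 °C.
- Wash, apply anti-mouse IgG HRP at about 1:5,000 for an hour, wash again and take several chemiluminescent exposures.

Include confirmed type 1 and type 2 references on every gel, plus non-CJD brain with and without digestion. Your national CJD surveillance centre can advise on sourcing these.

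Expect three bands, with the lowest, unglycosylated band at about 21 kDa for type 1 or 19 kDa for type 2. Judge this against adjacent references, since prestained ladders are too imprecise. Digested normal brain should be blank, so check the enzyme and increase digestion if signal persists. For weak samples, try another region or sodium phosphotungstate precipitation rather than reducing the proteinase K. At 5 to 10 µg/ml PK, type 1 may show a misleading 19 kDa band with 1E4, so assign types only where identically digested references read correctly, normally at 50 µg/ml or more.

Full subtyping also needs the PRNP codon 129 genotype and histology. Refer cases with a dominant diglycosylated band or unusual small fragments to the reference centre, as these may indicate variant, genetic or other atypical prion disease.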